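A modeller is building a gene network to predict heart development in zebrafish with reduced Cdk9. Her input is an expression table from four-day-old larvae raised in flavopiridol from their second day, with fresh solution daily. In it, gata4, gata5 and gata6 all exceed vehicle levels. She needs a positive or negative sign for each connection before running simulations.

Observed change equals the inhibition effect plus subsequent adaptation. Adaptation starts near zero but can eventually reverse the sum, with or without kinase recovery. Late increases could therefore invert her network's signs.

It follows that she needs samples where inhibition is present and adaptation small. She should measure RNA and polymerase II phospho-Ser2 within hours of dosing and at harvest, dividing normalised treated phosphorylation by same-age control values. The earliest RNA with that ratio clearly below one supplies each provisional sign, with a decrease implying activation. Until then, the signs remain unknown.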